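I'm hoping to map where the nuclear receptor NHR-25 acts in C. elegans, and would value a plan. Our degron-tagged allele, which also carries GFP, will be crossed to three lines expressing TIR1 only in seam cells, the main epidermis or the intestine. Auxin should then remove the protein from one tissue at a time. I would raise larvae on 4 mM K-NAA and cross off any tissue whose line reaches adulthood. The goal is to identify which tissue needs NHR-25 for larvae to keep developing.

What catches my eye is that every tissue would be eliminated on K-NAA alone. Even with TIR1 throughout the soma, NHR-25 depletion on 4 mM K-NAA arrests no larvae, although the auxin IAA at that dose arrests most. Whether single-tissue lines split the same way remains open. If they do, you could cross off the very tissue you are seeking.

1. Distribute synchronized hatchlings of each line onto 4 mM IAA, its matched ethanol solvent, 4 mM K-NAA and unsupplemented plates.
2. Give each untagged TIR1 parent those four treatments too. Include tagged worms with soma-wide TIR1 on IAA as a positive control for arrest.
3. Score arrest, stage and adult gonads over four days, using at least 100 animals per group.
4. Where the auxins disagree, repeat on fresh plates and keep the results separate.
5. Where neither causes arrest, inspect GFP in that tissue at the same dose and stage, after two hours or more. Persistent signal leaves the test inconclusive, and an undetectable remnant could still do the job.

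Pursue any tissue that gives reproducible arrest on either auxin with healthy controls, and list the others as "no arrest detected."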